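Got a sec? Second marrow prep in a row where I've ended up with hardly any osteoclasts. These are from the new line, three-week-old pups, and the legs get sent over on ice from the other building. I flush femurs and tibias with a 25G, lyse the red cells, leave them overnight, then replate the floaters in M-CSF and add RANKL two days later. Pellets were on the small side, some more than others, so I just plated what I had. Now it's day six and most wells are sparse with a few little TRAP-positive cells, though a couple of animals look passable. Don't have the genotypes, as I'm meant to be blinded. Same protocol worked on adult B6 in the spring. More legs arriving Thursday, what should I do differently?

Ask for spleens with Thursday's legs, and plate every animal at the same counted density. My best bet is that your cultures were too sparse to fuse. Three-week-old pups give much less marrow than adults, and if this line is osteopetrotic, the mutants may have almost no cavity to flush. Spleen gets around that, and taking both tissues from everyone keeps you blinded.

Have the tissues sent in cold medium with the bones intact, and process them within a few hours. Crush or finely mince the cleaned bones instead of flushing, rinse well and pass through a 70 µm strainer. Skip red cell lysis for marrow. Mash the spleens through a strainer and lyse those for two to three minutes. Note any solid or unusually pale bones against the animal's code.

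Include M-CSF at 25 to 30 ng/ml from the overnight step onward, since precursors can die without it. Expand the floaters for three to four days on non-treated dishes, allowing spleen a little longer, then lift the adherent cells and seed about 10,000 per well in a 96-well plate. Add RANKL at 50 to 100 ng/ml, keep the M-CSF, and feed every two days. Expect fusion after four to six days. If cells are short, set up fewer wells.

Run an adult B6 alongside. If that fails too, replace the cytokines and check whether the serum lot has changed since spring. If only the shipped samples fail, check viability on arrival. If particular pups give healthy macrophages that won't fuse at matched density, you may have a real phenotype.

Feed the current plates' unstained wells for another two or three days, as they have only had a few days of RANKL, but don't use them to compare genotypes.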